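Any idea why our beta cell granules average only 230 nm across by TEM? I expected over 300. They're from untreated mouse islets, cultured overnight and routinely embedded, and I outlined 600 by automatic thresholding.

Most likely your threshold is outlining only the dense core. In routinely fixed mouse beta cells, a wide, pale halo separates the insulin core from the granule membrane, and thresholding tends to stop at the core's edge. About 230 nm is reasonable for cores, whereas figures above 300 nm usually describe the whole granule.

To check, overlay your outlines on the images, then trace about 50 of the same granules by hand along the membrane. If those come out around 300 nm or more, you have your answer. You can keep the existing numbers as core diameters and get the outer ones by hand or with a trained segmenter such as ilastik or Cellpose.

The other likely contributor is sectioning. Most granules are cut off centre, so their profiles look smaller than they really are. For equal spheres in very thin sections, the mean profile is about 79% of the true diameter, so 230 nm would correspond to roughly 290 nm. The real correction is usually smaller, because sections have thickness and grazing cuts get missed. Check whether your expected value was corrected for this. If you need true diameters, unfold the size distribution or measure each granule at its widest through serial sections.

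While you have the overlays open, look at the size histogram. A pile of very small objects suggests that specks or fragmented cores are dragging down the mean, which a size and shape filter will fix. Also exclude cells whose granules mostly lack a wide halo, since these may be alpha cells, which are common at the edge of mouse islets.

If membrane tracings still come out small, verify the pixel size, including any camera binning, against a grating replica. I wouldn't change the culture or embedding on this evidence. For the final measurements, calculate diameter from area, sample several cells and islets from at least three mice, and report core and whole granule sizes separately.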